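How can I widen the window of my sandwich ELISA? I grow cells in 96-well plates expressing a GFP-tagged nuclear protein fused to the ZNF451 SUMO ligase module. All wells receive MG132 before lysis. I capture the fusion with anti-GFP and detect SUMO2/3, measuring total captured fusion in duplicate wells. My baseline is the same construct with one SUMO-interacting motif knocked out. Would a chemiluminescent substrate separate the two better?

Fix the samples first, because you may be squeezing the window from both ends. MG132 can lower your top signal, probably by tying up the free SUMO2/3 that the module needs, and no detection reagent restores missing conjugates. Leave it out. Meanwhile, a single-motif mutant can remain active in cells and raise your baseline, so knock out both motifs. Not every lab sees a loss with MG132, so split one plate between drug and vehicle and compare SUMO2/3 signal per unit of captured fusion. Keep the drug only if it wins.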